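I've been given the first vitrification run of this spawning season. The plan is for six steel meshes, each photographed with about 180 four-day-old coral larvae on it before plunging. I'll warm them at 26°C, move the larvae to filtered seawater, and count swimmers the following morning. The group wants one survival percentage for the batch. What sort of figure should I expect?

I'll be counting bodies before and after a physical shock, with nothing to link a particular body at the end to one at the start. That works only if bodies can be lost but never gained. If some divide and the parts stay alive, gains offset losses, and the total can look excellent despite heavy damage.

Here the shock is cooling and warming, which can apparently crack coral larvae into smaller, properly shaped swimmers. I can't predict the percentage, but I should expect it to err upward, possibly two- to threefold in terms of whole larvae. It could even pass 100%. A lower figure wouldn't clear it, because deaths could be hiding the splitting, and I would be passing the batch as better preserved than it is.

A swimmer therefore doesn't count as one surviving larva until I've checked sizes. I'll reserve untreated and cryoprotectant-only larvae of the same batch and age. At 24 hours I'll film the dishes and accept only forward swimmers of normal shape. Then I'll photograph an unbiased sample of about 100 per group against a micrometer, each in at most 1 µl of seawater with the meniscus flattened. Volume is (4/3)πb²c, where b and c are half the major and minor axes. I'll give the group the percentage together with the treated-to-control median volume ratio, and if sizes have dropped, I'll call it swimmer yield, an upper bound on whole-larva survival.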